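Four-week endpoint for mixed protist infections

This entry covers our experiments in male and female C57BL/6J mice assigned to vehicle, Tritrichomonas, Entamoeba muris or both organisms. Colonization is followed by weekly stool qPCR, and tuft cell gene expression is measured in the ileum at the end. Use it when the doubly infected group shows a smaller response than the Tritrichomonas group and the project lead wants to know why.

1. Collect cecal contents, feces and distal ileum from every mouse in all four groups. The cecal sample matters most, because burden there tracks tuft transcripts and can fall while stool copies stay unchanged. Ileal contents amplify unreliably, and cecal succinate can remain high despite a weaker response, so neither can replace it.

2. Extract DNA from about 150 mg of contents or feces. Bead-beat, heat at 95°C for five minutes, and bead-beat again to lyse the protists thoroughly.

3. Run ribosomal DNA qPCR for each protist against purified amplicon diluted from 10⁷ copies downward. Calculate standard copies/µL as (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, since genome content differs between life stages.

4. Plot each mouse's Pou2f3 and Sucnr1 against cecal and fecal burden separately. This shows which measure follows the response in our animals.

5. Fit expression against cecal burden, group and sex. A common line supports a burden explanation, while separation at comparable burdens suggests an additional mechanism.

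6. Stain a whole distal intestinal roll for DCLK1 to check cell numbers. Analyze the sexes separately, because counts may rise mainly in females and gut length mainly in males.

7. In additional mice, give 100 mM succinate in drinking water for four weeks, with and without E. muris, to test whether the host can still respond. This high dose could mask partial inhibition.

8. Match the wording to the data. If cecal results agree, write that the weaker response was associated with lower cecal burden. With stool alone showing no difference, report lower marker expression despite similar shedding, and name reduced cecal burden as the leading untested explanation.

The basis for this procedure is limited and correlational. Reduced ileal succinate, microbiota changes and active suppression remain possible, and genus-level qPCR cannot distinguish succinate-secreting protists from nonsecreting species or pseudocysts.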